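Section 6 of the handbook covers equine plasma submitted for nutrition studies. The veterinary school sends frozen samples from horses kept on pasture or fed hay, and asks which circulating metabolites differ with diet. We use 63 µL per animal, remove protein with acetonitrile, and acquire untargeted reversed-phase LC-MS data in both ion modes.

1. Begin by mixing 7 µL of 10% formic acid into the plasma on ice. Reaching 1% may unbind metabolites that solvent alone leaves in the pellet, while lower strengths underperform.
2. After a short, fixed wait, add 280 µL of cold acetonitrile, vortex, chill and centrifuge. Keep this order, because acidifying afterward restores no signal.
3. Verify the benefit on five pooled replicates with and without acid, since it is not assured in horses. Both modes should gain intensity, and mainly positive mode should gain precision.
4. Treat all samples and controls alike, so that they remain comparable.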